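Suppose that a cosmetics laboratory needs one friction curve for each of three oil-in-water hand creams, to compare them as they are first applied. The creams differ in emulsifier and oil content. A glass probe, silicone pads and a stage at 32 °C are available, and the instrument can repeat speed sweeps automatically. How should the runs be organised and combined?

Automatic repetition is convenient, but it reuses the specimen. When the act of measuring can destroy the structure of interest, extra passes give increasingly good information about a different material.

Cheese spreads show the danger. Their friction tends to fall after one sweep, by an amount that varies with the recipe, probably because sliding breaks the emulsion and coats the surfaces with fat. Hand creams also hold their oil in droplets, so pooled sweeps might make an easily broken cream seem more slippery on first contact than it is. For creams this remains a suspicion, and the design should test it.

Load a fresh aliquot for each replicate, keep the resting time constant, and record three ascending sweeps with no prior rubbing. Average by sweep number. A falling peak suggests breakdown, provided that a stable Newtonian oil on fresh pads does not drift similarly. If it does, condition and clean the pads before loading.

As with food emulsions, take the mean first sweep as the representative Stribeck curve, and show the second and third separately to indicate how well each cream survives shear.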